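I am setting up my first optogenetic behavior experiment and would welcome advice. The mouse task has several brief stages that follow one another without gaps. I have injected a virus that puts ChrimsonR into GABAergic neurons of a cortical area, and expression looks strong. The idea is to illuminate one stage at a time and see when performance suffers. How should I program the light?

Aim for the fewest pulses per second that keep the area quiet. Copying a 40 Hz protocol, or calculating from channel and synaptic decay, can give about four times the rate you need. The circuit may then stay inhibited into the next stage, and you would blame the wrong one. Fading the light out addresses rebound, but may not cure this.

Program 10 Hz, 2 ms and 2 mW at 635 nm as a first guess. It has only narrow support, from motor cortex, so verify it in awake animals injected as long ago as your task mice.

With an optrode, deliver stage-length trains at 5, 10, 20 and 40 Hz, about 20 times each. Score inhibited units as one minus their firing during the train divided by their baseline firing, and time their recovery. Accept the lowest rate scoring close to one whose recovery is short beside the following stage. Adjust power or pulse width if nothing passes.

Repeat this for any new region. The superior colliculus, for example, may need 20 Hz.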